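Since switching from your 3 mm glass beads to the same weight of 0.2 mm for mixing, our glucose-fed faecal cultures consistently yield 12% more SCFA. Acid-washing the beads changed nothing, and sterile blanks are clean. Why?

My best bet is the extra surface. Inert particles can modestly raise SCFA production, finer ones more, even with plenty of dissolved glucose. At the same weight, 0.2 mm beads have 15 times the area of 3 mm beads, so they are doing more than mixing. The effect doesn't hold in every lab and its mechanism is unproven, so confirm it with the test below. There are four ways the beads could raise SCFA, likeliest first.

1. Bacteria colonise the beads. A fine bed may retain cells close together, which can speed fermentation and help convert lactate to butyrate and propionate. Acid washing leaves that surface available. The fix is to return to 3 mm beads or hold total area constant.

2. The glass buffers the culture. Soda-lime glass can keep releasing alkali after washing, delaying the acid inhibition common with glucose. An SCFA blank would miss this. Use stronger buffer or less glucose, around 2 to 5 g/L.

3. Mixing has changed. Small beads tend to settle as a bed and stir less, leaving sheltered pockets. Gentle rolling or end-over-end rotation should narrow the gap.

4. The beads help bubbles form, lowering dissolved hydrogen and carbon dioxide and shifting the products. Keep headspace, agitation and venting identical.

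Check final pH first. If it is higher with fine beads despite the extra SCFA, suspect buffering, though lactate consumption also raises pH. Sterile medium acidified to your usual final pH and incubated with each bead size will separate the two, because only the glass can make it drift upwards.

Then run one inoculum in triplicate with no beads, 3 mm beads, your current fine beads, and one fifteenth that weight of fine beads. If the area-matched pair agree, surface area is the likely driver. Leaching also grows with area, so try a second bead material too. Measure pH, glucose, lactate and SCFA at 6, 24 and 48 hours. Curves that converge mean faster fermentation, while a lasting gap after glucose and lactate are gone suggests a real yield change.

If you only need mixing, the 3 mm beads or shaking alone are the simplest fallback. Keep bead size and mass the same in every tube, including controls. Avoid pooling results across bead sizes, as 12% could pass for a treatment effect.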